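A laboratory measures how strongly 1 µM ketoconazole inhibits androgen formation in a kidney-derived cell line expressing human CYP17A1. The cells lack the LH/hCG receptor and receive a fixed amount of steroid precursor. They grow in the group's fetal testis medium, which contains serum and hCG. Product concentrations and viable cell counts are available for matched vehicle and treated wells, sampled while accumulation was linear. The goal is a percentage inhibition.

Begin with how product accumulates. In a vehicle well, the concentration is C = N × r × t/V, where N is cell number, r is production per cell, t is time and V is volume. If the drug leaves a fraction f of that production, the treated concentration is N × f × r × t/V. With equal times and volumes, the ratio of treated to vehicle product per cell is f.

Now ask whether hCG could change f. In fetal testis explants it might, because stimulated Leydig cells can supply more precursor and may offset a partial block. That is the reason for confining hCG to a separate arm in androgen deficiency models. Support for this effect is thin and varies among laboratories, so explant users should measure suppression both ways.

These cells, however, have no receptor for hCG, and the experimenter sets their precursor supply. The hormone therefore has no route to alter r or f, and the medium can stay as it is.

It follows that percentage inhibition is 100 × (1 − treated product per cell/mean vehicle product per cell). Calculate it within each independent experiment, then summarise across experiments.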